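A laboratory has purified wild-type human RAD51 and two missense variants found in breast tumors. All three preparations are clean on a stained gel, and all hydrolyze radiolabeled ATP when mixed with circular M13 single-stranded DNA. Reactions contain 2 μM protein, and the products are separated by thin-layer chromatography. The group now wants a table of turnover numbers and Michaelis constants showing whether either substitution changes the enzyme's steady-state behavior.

The choice that most affects this table is the ratio of DNA to protein. Adding plenty of DNA seems a safe way to activate every subunit, but wild-type RAD51 activity rises to a peak and then falls as ssDNA increases. Variants need not fall in proportion. In excess DNA, wild type can therefore match a variant whose best turnover is nearly twofold lower.

1. Calculate the stoichiometric amount: DNA (μM nucleotides) = 3 × RAD51 (μM). Here it is 6 μM nucleotides.

2. Titrate DNA against each protein at 1 mM ATP, keeping RAD51 at 2 μM. Use 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, and take rates from the linear part of each time course.

3. Compare the positions and heights of the peaks. A lower peak at the wild-type ratio, with no rescue by further DNA, argues against weak binding. A peak displaced toward more DNA suggests impaired binding or assembly. In that event, recheck the protein concentrations, measure binding independently and report the complete curves.

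4. Examine the reactions with little or no DNA. A variant may have raised basal activity despite a lower maximum, so give absolute rates as well as fold stimulation.

5. At the shared DNA optimum, vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] equal to 2 μM protomers. Measurements at saturating ATP alone can miss a severalfold change in Km.

Describe a variant as normal only if the wild-type reference was near its own peak. The cause of the decline is unknown, and the evidence for masking is narrow, so let your own curves show whether it affects these variants. Test strand exchange separately, since a slower ATPase may still perform it well.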